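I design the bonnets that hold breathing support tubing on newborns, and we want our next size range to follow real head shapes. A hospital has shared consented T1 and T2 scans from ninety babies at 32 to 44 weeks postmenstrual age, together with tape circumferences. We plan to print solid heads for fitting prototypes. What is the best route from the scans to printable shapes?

Build the heads by automatically thresholding the T1 images. Feeding both contrasts to a surface fitter such as FSL Betsurf sounds more thorough, but can make average error almost twice as large as with T1 alone, and the penalty spans your size range. Even T1-only Betsurf can leave centimetre-scale defects that would misshape a bonnet. Thresholding is about as accurate overall, with worst errors nearer a few millimetres.

Reject cropped, swollen or motion-distorted heads, allowing for losing perhaps half. For each possible cutoff, multiply the fraction of voxels below it by the fraction above it and by the squared difference between their mean intensities. Keep the highest-scoring cutoff, fill the mask in all three planes and mesh its boundary.

This advice rests on little data, so before printing, have about three heads traced at each of four ages. Compare thresholding and T1-only Betsurf using distances to and from those tracings. Given similar means, prefer the lower 95th percentile and maximum. Check the tape circumferences too, because a consistent offset would shift every size.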